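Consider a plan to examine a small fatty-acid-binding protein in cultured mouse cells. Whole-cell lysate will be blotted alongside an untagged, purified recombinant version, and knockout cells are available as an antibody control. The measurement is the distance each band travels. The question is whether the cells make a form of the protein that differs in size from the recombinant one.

Migration distance depends on the protein, P, and on the sample around it, S, because salt, lipids, detergent and load can alter mobility. Write it as d(P, S).

The planned comparison is d(cellular, lysate) − d(recombinant, buffer). Adding and subtracting d(recombinant, lysate) splits this into two terms:

A = d(cellular, lysate) − d(recombinant, lysate)

B = d(recombinant, lysate) − d(recombinant, buffer)

Only A compares the proteins under the same conditions. Reading the whole offset as modification assumes that B is zero. For CfaB in E. coli, B is negative, because whole-cell lysate slows the protein. Its value in mouse lysate is unsettled, so the design should allow for it.

Separating the terms takes one more lane, containing recombinant protein in lysate. That lysate must come from the knockout, so that no native band confuses the reading, and must match the test sample's buffer and cell density. Use 500 ng in both standard lanes, mix samples 1:1 with 2x Laemmli buffer, and load equal volumes, including knockout lysate alone for background. Measure A, and investigate a different form only if the cellular band is clearly offset from the mixture.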